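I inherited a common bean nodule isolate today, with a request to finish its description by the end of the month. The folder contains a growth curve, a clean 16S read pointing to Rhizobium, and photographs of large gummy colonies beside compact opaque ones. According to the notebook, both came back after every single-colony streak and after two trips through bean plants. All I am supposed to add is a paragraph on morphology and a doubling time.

What do I actually know about purity? Every streak relied on a colony having one founder. If two bacteria stick together, I would get exactly this notebook, and they could have shared the nodules too. Even the clean read leaves room for two strains with the same 16S sequence. Another streak won't help me.

I need to pull the cells apart. I'll run BOX-PCR on three independent cultures for a baseline, then put single colonies into buffer with sodium deoxycholate and vortex flat out for five timed minutes. I don't know the right concentration, or whether the detergent is essential, so I'll include a dilute range and a tube with none. Both types must survive, or I could mistake killing for separation.

Then I'll dilution-plate, wait at least a week, and follow several colonies of each kind. Do their appearance and fingerprints hold steady? Each line also needs housekeeping gene sequences and its own bean test, with uninoculated controls.

Two stable, distinct lines would mean two descriptions and new growth curves. Matching genotypes that still produce both forms would suggest dimorphism. I'll warn my supervisor today that purity is unresolved.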